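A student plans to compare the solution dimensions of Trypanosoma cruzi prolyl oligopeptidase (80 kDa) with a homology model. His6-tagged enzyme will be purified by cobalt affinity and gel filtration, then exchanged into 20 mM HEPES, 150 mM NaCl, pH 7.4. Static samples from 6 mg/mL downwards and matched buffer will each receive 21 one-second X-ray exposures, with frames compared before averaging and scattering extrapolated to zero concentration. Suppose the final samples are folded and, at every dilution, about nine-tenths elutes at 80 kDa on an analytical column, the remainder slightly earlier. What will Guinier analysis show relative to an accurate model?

The telling detail is that the early-eluting tenth stays the same at every dilution. A reversible oligomer would dwindle as concentration fell, so this is most likely a stable dimer or similar small multimer. Extrapolation to zero concentration removes interparticle interference, but leaves a constant fraction of multimer in place. Comparing frames won't reveal it either, because it is present from the first exposure.

Is a tenth enough to matter? Forward scattering per unit mass scales with molecular mass, so 10% dimer by weight supplies 0.2/1.1, or about 18%, of the signal. Guinier analysis returns an average of Rg squared weighted by those contributions. If the dimer's Rg is roughly 1.3–1.5 times the monomer's, the apparent Rg rises by about 6–11%. For a monomer of roughly 27 Å, that is an extra 1.5–3 Å, well beyond the usual fitting error of a few tenths of an ångström.

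Guinier analysis will therefore give an Rg larger than an accurate monomer model predicts, even allowing for hydration, and I(0) will suggest a mass near 88 kDa. The plot may still look convincingly straight, since small oligomers need not cause a low-angle upturn. The excess could easily be misread as opening between the propeller and catalytic domains, or as a fault in the model.

The student should collect SAXS with in-line gel filtration and compare the model only with frames from the monomer peak where Rg is constant.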